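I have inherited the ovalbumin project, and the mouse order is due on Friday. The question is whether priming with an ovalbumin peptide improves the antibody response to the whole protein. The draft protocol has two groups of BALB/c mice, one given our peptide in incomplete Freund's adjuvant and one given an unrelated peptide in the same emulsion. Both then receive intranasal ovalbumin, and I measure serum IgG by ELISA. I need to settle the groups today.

I must add a concurrent group primed with adjuvant alone, then immunized identically. An unrelated peptide can itself cut later titers roughly threefold, even with no homology and no detectable response after priming. With two groups, a useless ovalbumin peptide could therefore look helpful.

I will compare log10 titers and claim enhancement only if our peptide beats both other groups. If it matches adjuvant alone while the unrelated group falls below, I will report suppression by the control. Evidence for such suppression is thin, but the third group checks it in my own mice.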